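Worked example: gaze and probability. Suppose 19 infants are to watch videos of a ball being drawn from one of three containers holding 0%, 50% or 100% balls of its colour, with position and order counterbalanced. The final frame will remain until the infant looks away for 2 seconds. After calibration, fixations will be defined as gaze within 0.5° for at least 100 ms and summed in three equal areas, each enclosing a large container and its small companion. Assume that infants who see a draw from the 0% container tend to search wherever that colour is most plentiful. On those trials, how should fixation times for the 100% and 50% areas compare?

On a 0% trial, the drawn colour is absent from the source container, fills another container and makes up half of the third. The assumed search should therefore favour the 100% container, provided the measurement preserves that preference.

Fixation rules such as 0.5° for 100 ms come from work with cooperative adults, and rely on steady heads and precise tracking. Infants move more and give noisier signals, so the rule may split real fixations or discard short fragments. Splitting matters little when durations are summed, although discarded fragments will lower the totals. To reverse the comparison, the loss would have to be much greater over the 100% area. Tracking quality can vary with screen position, but position is counterbalanced, and the large, equal areas tolerate modest calibration error. The likely result is some undercounting in both areas.

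Summed times also give more weight to infants who look longer, particularly because each infant's looking determines when the trial ends. However, both areas are measured within the same trial and share its duration. Converting to proportions cannot change which area leads on that trial. A group reversal would require a few long lookers with the opposite preference, which nothing here suggests.

The mixed container could attract some looks because it is more visually varied and holds some of the relevant colour. This may narrow the difference, but it would have to outweigh the search tendency to reverse it, and an unexpected draw gives that search a clear target.

Summed fixation time should therefore be longer in the 100% area than in the 50% area on these trials. The difference need not be twofold, and the 0% area may still attract the most looking overall, since that is where the surprising draw occurred.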